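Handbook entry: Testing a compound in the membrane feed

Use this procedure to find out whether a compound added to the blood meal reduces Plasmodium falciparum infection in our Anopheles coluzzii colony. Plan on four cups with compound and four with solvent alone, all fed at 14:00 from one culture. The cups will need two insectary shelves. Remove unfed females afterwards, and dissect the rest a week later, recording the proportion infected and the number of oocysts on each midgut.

1. Decide how the cups will be lit and covered, and apply that decision to the whole experiment. A. coluzzii kept in dark enclosures before, during and after a P. falciparum feed become infected more often, and carry more oocysts, than those under standard lighting. This happens at the same feeding hour and with no detectable difference in meal size, so the 14:00 start does not make cups comparable, and removing unfed females may not either.

2. Use ordinary lighting if it gives controls infected well enough to show a reduction. If afternoon controls are too weak for that, give all eight cups darkness for three hours beforehand, foil during feeding, and an opaque box for about 18 hours afterwards. Then resume 12 hours light and 12 hours dark. This helps only partly, since infection still varies between feeds and can be weak.

3. Give compound and solvent cups identical containers and lighting before, during and after the meal. Which stage matters is unknown, so all three must match. If the compound cups need foil, the solvent cups get foil too.

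4. Put two compound cups and two solvent cups on each shelf, so that location cannot pass for a treatment effect.

5. Check before carrying the dark regime over to other work. The effect is known for one colony and one cultured strain fed in the afternoon, and you should not assume that morning feeds or other species escape it. To find out, divide one untreated cohort between the two lighting conditions and feed both halves simultaneously from the same culture. Repeat over several feeds, comparing the proportion infected and oocyst counts within each.

6. Confirm that handling matched before interpreting the counts. Covering only the controls could make a useless compound look active, while covering only the compound cups could hide real blocking. Record either comparison as confounded and repeat it with matched cups.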